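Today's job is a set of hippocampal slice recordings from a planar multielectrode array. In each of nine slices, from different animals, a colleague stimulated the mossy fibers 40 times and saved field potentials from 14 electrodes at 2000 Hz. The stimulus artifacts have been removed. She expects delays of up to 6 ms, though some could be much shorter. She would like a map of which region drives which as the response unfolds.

My first impulse is to feed all 40 sweeps into one General Linear Kalman Filter. However, I need twelve lags, and at this rate a joint fit with adaptation constants around 0.02 can invent enough connections to bury the source. It could still fit the voltages beautifully. Downsampling would help but might erase brief interactions, while much smaller constants would surrender its speed.

So I will filter each sweep alone, with both constants at 0.02. From the lag matrices I will form A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Squared partial directed coherence from j to k is then |A_kj|² / Σ_m |A_km|². Averaging that over sweeps and our frequency band will suppress spurious links. I must warn her that the peaks will run somewhat late.

Anatomy says CA3 should lead. I will subtract the runner-up's summed outflow from CA3's at its peak and bootstrap across slices, looking for a 95% interval above zero. These settings rest on limited evidence from other preparations, so I will also try neighboring orders and constants.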